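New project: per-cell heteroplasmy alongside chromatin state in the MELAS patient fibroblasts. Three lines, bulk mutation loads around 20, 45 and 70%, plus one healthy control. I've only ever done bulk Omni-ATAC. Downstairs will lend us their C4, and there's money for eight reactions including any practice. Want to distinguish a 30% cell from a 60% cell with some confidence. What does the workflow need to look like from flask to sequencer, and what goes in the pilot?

Use mtscATAC-seq, aiming for 50 unique reads over the variant per cell. That separates 30% from 60% about 98% of the time on sampling alone.

Harvest at matched, early passage and over 90% viability. Fix washed cells in 1 mL of precooled absolute methanol for ten minutes on ice. The 10x protocol's formaldehyde recovers much less mtDNA on C4, possibly because crosslinks obstruct PCR in the droplets. Spin at 300 × g for five minutes at 4°C, wash in cold PBS, and permeabilize in 0.1% NP-40 for ten minutes on ice. Omit Omni's Tween and digitonin, which deplete mtDNA. Wash, follow the kit from tagmentation, and sequence 50,000 to 100,000 read pairs per cell. Analyze with mgatk and a NUMT-masked reference.

Practise in bulk, then spend two reactions piloting the methanol prep, since yield varies with cell type. Pool all four lines, separating them by nuclear SNPs. Check depth, TSS enrichment, agreement with fresh bulk loads, and mutant reads leaking into control cells. That leaves four experimental reactions and two spares.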